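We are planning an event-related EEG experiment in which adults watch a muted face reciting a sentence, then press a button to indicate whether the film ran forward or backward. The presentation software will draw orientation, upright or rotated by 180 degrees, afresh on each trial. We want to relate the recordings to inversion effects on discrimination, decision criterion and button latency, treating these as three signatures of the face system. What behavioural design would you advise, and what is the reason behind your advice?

Add a version in which each orientation has its own block, and compare it with your trial-by-trial version before calling criterion or latency a signature of the face system.

With random orientation, upright faces pull answers toward "forward" while inverted faces are judged about neutrally, giving a criterion gap near 0.3. Inverted faces also get slightly slower responses, clearly so only in films without a blink. Neither difference is evident with blocks, though small ones may remain. The upright sensitivity advantage, roughly half a d′ unit, occurs either way.

1. Assign people from one pool to the two versions, with the same recording setup, trial counts and exclusion rules.
2. In the blocked version, give half the participants upright faces first and the rest inverted faces first.
3. Use the same films in both orientations, mix playback directions equally within blocks, and accept presses after the film ends.
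4. Note which films contain blinks. Those without one lower sensitivity and attract "forward" answers in both versions.
5. For each person and condition, find the proportion of "forward" presses for forward films (H) and backward films (F). Compute d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal.
6. Compare d′, c and log latency across orientations. Test each c against zero, reading negative values as a "forward" bias.
7. Test the version-by-orientation interaction to see whether the gaps shrink.

Why the arrangements give different patterns is unsettled. Practice or the people tested could be responsible, which is why the matching matters. If mixing does contribute, viewers might link upright with "forward", or keep one threshold for mixed trials but reset it between blocks. Switching orientation might also cost time. These explanations are only possibilities, and the plan needs none of them.

Use the sensitivity effect in your EEG analysis. Describe a criterion or latency gap as design-dependent if it reliably shrinks, and as not explained by mixing alone if it survives.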